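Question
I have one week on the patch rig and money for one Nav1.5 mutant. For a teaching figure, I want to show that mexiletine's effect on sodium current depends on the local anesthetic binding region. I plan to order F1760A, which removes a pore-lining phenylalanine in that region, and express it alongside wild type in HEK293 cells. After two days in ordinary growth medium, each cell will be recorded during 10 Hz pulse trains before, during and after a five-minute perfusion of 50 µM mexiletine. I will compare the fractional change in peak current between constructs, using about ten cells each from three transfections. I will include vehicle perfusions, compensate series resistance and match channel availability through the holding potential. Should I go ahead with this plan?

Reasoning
Let's ask whether anything other than reduced drug binding could make your two constructs differ, or hide a real difference. The mutation is the obvious place to look, because a pore-lining residue also takes part in gating. Mexiletine prefers open and inactivated channels, so a mutant that inactivates less could look resistant for that reason alone. Matching availability deals with the resting part of that problem. Some difference during the pulses may remain, but F1760 is, from what I know of this channel, a well-established determinant of local anesthetic block, and the alanine mutant gives good currents. Your claim that the effect depends on this region is modest enough to stand.

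Could the drug be doing a second job? Mexiletine crosses membranes and can increase surface expression of some Nav1.5 variants, which would oppose block. That takes hours of exposure, though, and your cells grow without drug and see it for five minutes. Its permeability actually helps, since it can reach the inner pore from the bath in that time.

The pulse trains accumulate some inactivation by themselves, and prolonged whole-cell recording tends to shift gating and run current down. But each cell has its own predrug train, vehicle perfusions show the drift, and washout tests reversibility. Large sodium currents can spoil the clamp and understate block, which your series resistance compensation addresses. Native HEK293 sodium currents would be the same in both groups and are normally tiny beside the expressed current.

That leaves whether the contrast is big enough for ten cells each. At 50 µM and 10 Hz, I'd expect clear use-dependent block of wild type and much less in the mutant. Some mutant block will probably remain, since the substitution weakens binding without removing every interaction, and that would still make your point. Twenty or so drug recordings plus vehicles is a busy but realistic week.

I'm quite confident this will give you the teaching figure you want. Order F1760A and run the experiment as you have described it.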